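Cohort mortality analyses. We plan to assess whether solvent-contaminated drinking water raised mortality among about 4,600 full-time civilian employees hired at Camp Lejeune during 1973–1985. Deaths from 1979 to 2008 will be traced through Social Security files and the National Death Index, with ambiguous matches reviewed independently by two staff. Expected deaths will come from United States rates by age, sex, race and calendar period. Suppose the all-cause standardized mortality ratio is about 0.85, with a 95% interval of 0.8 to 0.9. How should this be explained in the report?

The standardized mortality ratio works as a measure of harm when the cohort, without the exposure, would have died at the reference rates. National rates describe everyone, including people too ill or disabled to work. Your cohort was fit enough to be hired full time, and then had steady income and access to health insurance. Matching on age, sex, race and period does not remove that advantage.

This healthy worker effect is large enough to change the reading. Employed cohorts commonly have all-cause ratios of roughly 0.7 to 0.9 without any harmful exposure. The advantage fades with time, but it can persist for decades. If your workers would otherwise have had a ratio of 0.75, then 0.85 would represent about 13% excess mortality. If their baseline were 0.85, it would represent none. Your confidence interval cannot distinguish these cases, because it covers only sampling error.

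All-cause mortality also dilutes specific effects. Doubling a cause responsible for 1% of deaths adds only about 1% to the total, so an important excess of kidney cancer or leukaemia could be invisible. Missed deaths would lower the ratio too, but your two tracing sources are unlikely to miss the 15% needed to explain it.

I would write: "All-cause mortality was about 15% below that of the US population (SMR 0.85, 95% interval 0.8 to 0.9). This deficit is consistent with the healthy worker effect and does not show that the water was harmless or protective. This comparison cannot establish whether exposure increased mortality." To address that question, compare these employees with similar civilians at a base without the contamination, such as Camp Pendleton, and examine prespecified causes of death by lagged cumulative exposure within your cohort.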